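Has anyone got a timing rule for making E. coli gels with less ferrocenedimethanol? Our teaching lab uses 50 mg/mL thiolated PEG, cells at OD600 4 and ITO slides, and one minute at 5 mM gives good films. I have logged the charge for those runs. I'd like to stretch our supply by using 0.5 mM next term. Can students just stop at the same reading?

They would probably get almost no film. Bacteria appear to consume oxidized mediator and return it for reoxidation, so the charge reading climbs even when too little oxidant remains for crosslinking. Waiting helps only when supply comfortably exceeds that consumption.

Keep 5 mM, and expect poor gels below about 2 mM, even if you dilute the culture to OD600 1. That boundary is approximate, and runs much beyond two minutes are untested. To economize, try intermediate concentrations with cells present and accept one only if rinsed films clearly thicken as charge increases.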